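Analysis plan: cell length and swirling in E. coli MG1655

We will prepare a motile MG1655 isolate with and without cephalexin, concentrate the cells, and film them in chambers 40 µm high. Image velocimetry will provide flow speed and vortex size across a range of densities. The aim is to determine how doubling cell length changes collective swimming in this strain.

A difference will be attributed to length only when both suspensions are free of clumps. In practice, cephalexin can sharply increase clumping in wild-type W3110, so a simple treatment contrast can mix adhesion with shape. That experience does not establish how MG1655 behaves, and we will check it directly.

Both preparations will be washed alike, matched at the highest planned volume fraction, and inspected microscopically over the full recording period. We will count persistently attached clusters and exclude transient swirls from the count. Normal motility will not qualify a sample.

If both remain dispersed, we will retain the parent. If either clumps, we will try an Antigen 43 deletion (Δflu) at both lengths and reassess dispersal and swimming. This choice follows successful use in W3110, without direct proof that deletion reduces the drug's effect. Remaining clumps will prompt debris removal or drug-free elongation.

In W3110 Δflu, doubled length weakens collective motion at heights of 30 to 50 µm and makes no difference at 8 µm. For MG1655, we will test for a change in either direction, using dispersed samples at equal volume fraction and height.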